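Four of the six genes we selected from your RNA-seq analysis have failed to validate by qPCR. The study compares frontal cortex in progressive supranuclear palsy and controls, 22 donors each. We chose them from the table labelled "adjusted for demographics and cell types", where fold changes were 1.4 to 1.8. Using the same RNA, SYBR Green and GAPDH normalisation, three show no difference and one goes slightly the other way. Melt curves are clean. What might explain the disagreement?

Most likely, you're comparing different quantities: that table removes cell composition differences, while your qPCR retains them. Neuronal loss or gliosis could mask or reverse an adjusted effect.

Check these in order:

- Look at the six genes' RNA-seq fold changes without cell adjustment. If they match the qPCR, the platforms agree. Then regress delta Ct on diagnosis with the same demographics and cell scores.
- GAPDH may differ between groups. Check it in the RNA-seq, and switch to the geometric mean of three stable references.
- Primers may target different isoforms or amplify poorly despite clean melts. Check exon coverage and confirm 90 to 110% efficiency.

If disagreement remains, try independent donors. Selected hits tend to overestimate effects, and yours are only 0.5 to 0.85 cycles.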